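Metabolite sensors let microscopists compare pyruvate between normal and mutant fly brains. Although fixation is expected to wipe out the reading, relative resting differences persist after a short spell in cold paraformaldehyde, possibly because it holds the sensor in shape. Live imaging can then be unnecessary.

Fluorescent reporters in paraffin sections invite another detour, two days of antibody staining to reveal a protein supposedly extinguished by processing. Bright cells can often be seen directly, probably because they have protein to spare. Both detours answer a loss that nobody has checked.

**Worked case**

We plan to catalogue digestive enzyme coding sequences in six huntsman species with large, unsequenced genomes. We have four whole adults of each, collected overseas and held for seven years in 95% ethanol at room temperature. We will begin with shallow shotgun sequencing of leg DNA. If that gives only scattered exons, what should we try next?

This plan approaches its target indirectly, as though preservation had closed the direct route. When a partial signal is sufficient, that assumption leaves good information unread. Shotgun sequencing is the detour here, spending most reads on noncoding DNA, and messenger RNA is the overlooked signal, with its exons already joined. More DNA sequencing could drain the budget and still leave genes in pieces.

Try RNA next. Spiders can yield broad transcriptomes after years in 95% ethanol, probably because dehydration slows degradation. Retain vouchers, blot a few animals dry, and powder them whole over liquid nitrogen. Extract with TRIzol and glycogen, scaling up from 900 µl and 8 µl for these large bodies. Sequence amplified cDNA, assemble it, and screen out prey and microbial transcripts before searching for the enzymes.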